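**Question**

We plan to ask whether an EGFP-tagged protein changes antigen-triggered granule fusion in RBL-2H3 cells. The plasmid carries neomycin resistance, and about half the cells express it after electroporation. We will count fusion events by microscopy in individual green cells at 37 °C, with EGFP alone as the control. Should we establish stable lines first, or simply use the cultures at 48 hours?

**Best answer**

A treatment that misses many cells does invite caution, since those left untouched can sustain the activity being tested. Depleting a mouse's neutrophils, for instance, may barely slow their attack on an implant, possibly because the remainder suffice.

For that to mislead you, though, the missed cells must contribute to your measurement. They do in a whole-well enzyme release assay, where they would halve the effect. That is why it pays there to apply 0.6 mg/ml G418 from 24 to 48 hours, which can yield nearly 90% transfectants.

You are counting events in individual green cells. Every cell in your data expresses the construct, and its dark neighbours never enter the average. Use the transient cultures at 48 hours, without selection, and compare green cells between the two groups.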